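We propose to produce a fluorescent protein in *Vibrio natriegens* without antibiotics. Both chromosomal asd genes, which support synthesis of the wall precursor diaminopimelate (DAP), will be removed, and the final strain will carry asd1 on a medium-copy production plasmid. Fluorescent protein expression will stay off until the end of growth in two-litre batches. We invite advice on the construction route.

Reviewers will think first of production burden, but late induction largely answers that. I would ask whether any intermediate strain must obtain an essential substance through its membranes. Concentration outside says little about concentration inside when passage is restricted. Even a supposedly permeant reagent can miss a transporter's inward-facing cysteine until detergent opens the cell membrane.

If you borrow the *E. coli* route and complement last, DAP will face a comparable crossing. It apparently fails to rescue *V. natriegens*, with poor import the suspected reason. You should expect no double mutants, and could waste weeks on richer media or different editing methods.

Please specify that a working gene will be present throughout. Delete asd1, introduce the production plasmid with asd1 expressed constitutively, and only then delete asd2. The plasmid must be compatible with the editing vector and lack its guide target and homology arms. Select for both on ordinary salt-supplemented medium. As this route is still unproven here, include an empty-vector edit on DAP for comparison. Identify mutants by flanking PCR and sequencing, since complemented cells will show no DAP dependence.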